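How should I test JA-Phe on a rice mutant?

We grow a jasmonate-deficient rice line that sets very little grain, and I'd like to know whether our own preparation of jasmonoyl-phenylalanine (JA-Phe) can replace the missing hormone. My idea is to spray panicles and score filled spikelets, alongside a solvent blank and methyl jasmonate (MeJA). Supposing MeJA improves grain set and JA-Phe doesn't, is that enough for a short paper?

Not with those three groups. You also need to know what a conjugate that is definitely active would do in your hands, and that means jasmonoyl-isoleucine (JA-Ile).

The warning comes from Arabidopsis. Its jasmonate-deficient aos mutant dependably sets seed after MeJA sprays, yet stays essentially sterile when sprayed with homemade JA-Ile, the active hormone itself. Poor access to anthers within closed buds is one possible cause. That doesn't tell us rice will behave the same way, so build the check into your experiment:

1. Run JA-Ile from day one, copying everything about the JA-Phe treatment: application method, solvent and surfactant, concentration and timing. If you change only one thing in your plan, make it this.

2. Keep your blank and your MeJA plants, but grow the latter in a separate space, since MeJA travels as a vapor. Grain on those plants means the mutant is rescuable and nothing more.

3. Score filled spikelets, and look first at JA-Ile against MeJA. If JA-Ile restores grain set reproducibly while JA-Phe does not, you can say JA-Phe is less effective under your conditions. If MeJA is the only treatment that works, you have no verdict on JA-Phe.

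4. Resist the shortcut of measuring uptake in whole spikelets. In aos, the sprayed conjugate and its metabolites turn up in flowers that still set essentially no seed. A bulk extract can't tell you whether the right cells got it at the right moment.

5. If JA-Ile does nothing, don't assume that dunking panicles or raising the concentration will solve it. You could explore another route on a few plants, such as putting JA-Ile of confirmed potency inside the florets. That is only something to try, so see whether grain forms before committing any JA-Phe.

For the paper, show the JA-Ile counts beside the candidate's, and without reproducible rescue by that control, present a negative as inconclusive.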